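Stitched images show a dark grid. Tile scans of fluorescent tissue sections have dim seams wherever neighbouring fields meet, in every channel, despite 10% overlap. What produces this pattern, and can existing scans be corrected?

The grid is almost certainly vignetting: each field is dimmer at its edges, and tiling repeats the pattern. Existing scans can usually be corrected if you kept the individual tiles.

- Estimate a flat field for each channel with the BaSiC plugin in Fiji, using many tiles, then correct and restitch with linear blending. Blending alone only disguises the error.
- Alternatively, image a uniform fluorescent slide with the same optics. Subtract a dark frame from both tiles and reference, then divide each tile by the normalised reference.
- If dark strips remain only on previously exposed edges, suspect bleaching of the overlaps, which is best fixed by reducing exposure.

For future scans, check illumination alignment, crop to the central field and use 15 to 20% overlap.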